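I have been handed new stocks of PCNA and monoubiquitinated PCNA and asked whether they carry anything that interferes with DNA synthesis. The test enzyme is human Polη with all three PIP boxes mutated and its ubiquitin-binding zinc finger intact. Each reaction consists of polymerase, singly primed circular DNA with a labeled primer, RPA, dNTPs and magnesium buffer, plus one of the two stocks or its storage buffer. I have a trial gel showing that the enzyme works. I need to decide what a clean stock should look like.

These data arise when the polymerase adds nucleotides to the labeled primer and a denaturing gel separates the products by length. Each lane therefore reflects both the enzyme's activity and how easily it can reach the primer end.

Could a clean stock lower the signal? I remember that it can when RFC and ATP load the clamp onto RPA-coated primed DNA. This mutant then extends less with either form of PCNA than with none, apparently because loading obstructs the primer end. Its zinc finger cannot help without at least one PIP box.

But my reactions contain no RFC, and a circle has no free duplex end for PCNA to slide onto. The clamp stays in solution, so that obstruction cannot arise. The ordinary expectation is right here: a clean stock should leave extension unchanged.

1. I will make one master mix and divide it among buffer, PCNA and monoubiquitinated PCNA reactions, matching the salt and glycerol. I will run each in triplicate.
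2. I will incubate for 10 minutes at 30°C, using an enzyme level that extends only part of the primer, so that a change in either direction is visible.
3. I will also incubate each stock with the substrate and dNTPs but no Polη. Shortened primer would indicate a nuclease, and lengthened primer would indicate a contaminating polymerase.
4. After stopping the reactions with EDTA and running the gel, I will subtract background and divide the signal beyond one fixed product length by the total signal in each lane.
5. I will divide each stock's fraction by the buffer fraction and compare its departure from one with the scatter among my buffer replicates.

I will pass stocks with ratios near one and clean no-enzyme lanes. If a stock reproducibly lowers extension, I will recheck the buffer match and then investigate it for contamination.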